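What can a screen say about the candidates it rejects?

When bacterial extracts are scored for binding a signalling nucleotide, a selective binder can miss the pass mark, probably because unrelated binding makes the background noisy. Confirming the winners, however carefully, reveals nothing about that near miss.

When mammary progenitors are counted by the organoids they grow, those making tiny clones are scored as absent. Replating apparently empty wells uncovers them. In both cases, the first criterion misses a whole class of positives.

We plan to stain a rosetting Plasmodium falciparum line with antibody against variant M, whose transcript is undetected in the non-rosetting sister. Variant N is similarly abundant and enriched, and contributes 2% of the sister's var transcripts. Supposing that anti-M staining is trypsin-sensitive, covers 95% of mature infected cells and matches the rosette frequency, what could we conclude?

Again only the survivor of a filter is being checked, which can reinforce an assumption while leaving exceptions unseen. N is the near miss or apparently empty well, so declaring M the adhesin could bury the right answer.

We could conclude only that the antibody recognises a surface protein on most cells. Even an exclusive variant with such staining can be a passenger, apparently displayed alongside the adhesin, though evidence comes from very few lines. Test both variants side by side.

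1. Make NTS-DBLα from M and N.
2. Measure binding to uninfected erythrocytes at 100 µg/ml after an hour on ice.
3. Test IgG against each at 0.1–100 µg/ml for an hour at 37°C, alongside irrelevant IgG.
4. Assign the adhesin when staining, binding and rosette disruption agree.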